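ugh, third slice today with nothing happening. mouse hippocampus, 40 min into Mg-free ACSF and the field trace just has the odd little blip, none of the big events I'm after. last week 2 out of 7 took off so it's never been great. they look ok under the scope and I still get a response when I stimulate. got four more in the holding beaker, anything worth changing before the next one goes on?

Yes, bring the potassium up to 5 mM. If you're at 2.5 now, that's an extra 2.5 mL of 1 M KCl per litre. Check that the bath itself is at 32 to 34°C and, if submerged, run it at 5 to 6 mL/min. If the slice sits on glass, raise the next one on mesh so solution flows underneath too. Mouse slices give big events, especially spreading depolarization, much more readily that way, probably through better oxygenation. With an evoked response and little blips, your slices are probably alive but short of threshold.

Try the potassium, temperature and flow rate on the current slice first, and move the next one into warm, bubbled Mg-free ACSF now for a head start. Washout can take an hour, so 40 quiet minutes isn't a failure yet.

If entorhinal cortex is attached, put the electrode in its deep layers, where long discharges tend to start. Otherwise, or if you're after spreading depolarization, try the CA3 cell layer. Give a single stimulus too: several population spikes mean it's getting close, while one clean spike suggests lingering magnesium, so check the bottle and line.

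Still nothing after 20 minutes? Add 50 to 100 µM 4-AP if the experiment allows, and log those slices as a separate condition.

Next prep, cut 400 µm horizontal slices from ventral hippocampus with the entorhinal cortex left on. Hippocampus alone often gives only short bursts. That, or flow over the top only, could well explain your 2 out of 7.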